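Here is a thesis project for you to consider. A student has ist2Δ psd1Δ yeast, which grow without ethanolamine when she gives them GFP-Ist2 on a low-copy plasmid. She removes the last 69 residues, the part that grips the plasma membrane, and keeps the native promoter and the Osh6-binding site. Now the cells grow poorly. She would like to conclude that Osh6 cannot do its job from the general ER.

But did she ever put it there? Cut off that grip, and tagged Ist2 tends to mislocalize and apparently clump, native promoter or not. Give it another plasma membrane anchor and it recovers. That floppy tail seems to need holding at both ends, so her cells may just lack working Ist2. Labs have had mixed results here, so she should look, comparing against full-length protein and an ER marker. To move Osh6, I'd try residues 704–761, plus a spacer, on a reliable ER protein. That's untested, so she must confirm localization and recruitment before plating.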